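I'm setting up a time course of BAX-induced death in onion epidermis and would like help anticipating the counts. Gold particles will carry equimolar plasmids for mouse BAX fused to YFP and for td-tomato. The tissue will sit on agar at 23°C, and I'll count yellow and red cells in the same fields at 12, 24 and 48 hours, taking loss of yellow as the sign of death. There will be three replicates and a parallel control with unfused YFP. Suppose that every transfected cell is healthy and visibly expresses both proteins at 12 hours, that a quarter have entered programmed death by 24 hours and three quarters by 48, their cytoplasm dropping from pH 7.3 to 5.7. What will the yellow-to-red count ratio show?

The count depends on dying cells losing yellow while staying red. Common enhanced YFP has a pKa near 6.9, so a fall from pH 7.3 to 5.7 should cut its fluorescence roughly tenfold. With a pKa near 4.7, td-tomato should keep roughly 90% of its signal.

If the counts proved misleading despite a normal unfused YFP control, the fault would probably lie in something peculiar to dying cells, which that control largely lacks. One candidate is proteolysis of BAX-YFP, so that yellow disappears through destruction instead of quenching. However, the folded fluorescent barrel is fairly resistant to proteases, and acid quenching is almost immediate and sufficient by itself. Any degradation in dying cells would also remove yellow from cells already being scored as dead. It would alter the count only if it extinguished the signal in many healthy cells, and nothing here suggests that. It matters only for a claim that yellow loss specifically proves acidification.

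The other candidate is loss of red from cells that eventually rupture, which would shrink the denominator and understate death. This would need to be substantial: even if a fifth of the dying cells vanished by 48 hours, the ratio would rise only from 0.25 to about 0.29. Acidification does not itself release the protein, and following the same fields would expose any large decline in red counts.

The yellow-to-red ratio should therefore be about 1.0 at 12 hours, 0.75 at 24 hours and 0.25 at 48 hours, with red counts roughly steady and the unfused YFP control staying near 1.0. At fixed imaging settings, a few very bright cells may retain faint yellow, but one minus the ratio should be a good estimate of the fraction that has entered death.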